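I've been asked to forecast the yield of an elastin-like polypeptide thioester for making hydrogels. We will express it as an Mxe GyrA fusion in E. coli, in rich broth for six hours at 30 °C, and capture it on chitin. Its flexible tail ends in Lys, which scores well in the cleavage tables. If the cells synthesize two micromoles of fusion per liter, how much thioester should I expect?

The tail was chosen for how easily it comes off, yet it has to stay on for hours before I collect it. A bond that breaks readily on demand often breaks unprompted too, and a score for the final step says nothing about how much survives to reach it.

Here the waiting happens in warm cells, where water can cut the junction and leave a polymer that neither binds chitin nor ligates. Promising two micromoles would probably leave the hydrogel work short.

In ordinary protein linkers, Lys, Arg and Gln can lose nearly half before harvest at this temperature. For our polymer that is only a suspicion, but I'll budget for about one micromole, before purification losses.

Gly is a good first choice despite its poor score, since it can keep that loss below about 10% and still release plenty of thioester. Labs report mixed results, so I'll pilot both endings for six hours at our planned 30 °C and compare fusion and free intein on a thiol-free gel, correcting for mass. Then I'll cleave with 200 mM MESNA at pH 7.4 for at least 12 hours at room temperature, and base my forecast on what I recover.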